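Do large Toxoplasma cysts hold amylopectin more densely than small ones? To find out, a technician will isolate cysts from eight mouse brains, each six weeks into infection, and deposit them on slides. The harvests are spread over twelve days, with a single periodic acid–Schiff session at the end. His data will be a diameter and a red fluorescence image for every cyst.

The procedure follows from the chain of events that turns a granule into a pixel value.

First, the granule must survive the wait. Soluble glycogen can escape into water, which explains the custom of using alcohol. Starch-like amylopectin is insoluble, so buffer is an option.

Second, the preserved granule must stain brightly, and this settles the choice. Methanol fixation and storage at −20 °C yield a duller signal, for reasons unknown. A size trend could survive, but cysts of all sizes would seem less well supplied. He should therefore **fix in 4% paraformaldehyde in phosphate-buffered saline for 30 minutes and hold the slides in that saline at 4 °C**, for all eight brains. Moving fixed slides into methanol is untested. Support for this choice is qualitative and sets no storage limit, so he should compare sister slides held for one and twelve days.

Third, periodic acid creates aldehydes that bind Schiff reagent, so brightness depends on reaction time. After three rinses in tap water, he applies 0.5% periodic acid for precisely 5 minutes. Schiff reagent, at 1:10 in tap water, follows for precisely 10 minutes in the dark, and then come ten rinses.

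Fourth, other carbohydrates can react too. One slide is pretreated with 10–25 units of amyloglucosidase in citrate buffer at pH 4.6, overnight at room temperature. It should be far darker than a partner given no enzyme.

Fifth, the camera converts light into numbers, so one exposure must serve throughout without saturating. He marks the walls with fluorescein-labeled Dolichos lectin and captures the middle optical plane of roughly 30 randomly chosen cysts per size class.

Finally, bigger cysts contain more pixels, so he divides each intensity bin's count by that cyst's total. Boundaries of 10, 25 and 50 on an 8-bit scale, tuned once and then kept, separate background, low, intermediate and high signal. He can now plot these fractions against diameter.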